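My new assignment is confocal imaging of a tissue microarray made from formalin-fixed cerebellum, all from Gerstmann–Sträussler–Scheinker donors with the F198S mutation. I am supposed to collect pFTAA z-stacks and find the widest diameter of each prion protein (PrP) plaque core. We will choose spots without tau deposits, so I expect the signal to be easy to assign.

On reflection, excluding tau doesn't make the signal PrP. In this tissue pFTAA lights a surrounding rim, probably amyloid-β, while the core stays dark. Optical sectioning would only give me a sharper picture of that rim, and HS-84 behaves the same way. I'll request three consecutive array sections. The middle one gets thioflavin S for the stacks, and the outer two get mid-region PrP and amyloid-β antibodies. Then I'll take diameters from PrP-confirmed thioflavin S cores, consulting the amyloid-β pattern to keep rims out.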